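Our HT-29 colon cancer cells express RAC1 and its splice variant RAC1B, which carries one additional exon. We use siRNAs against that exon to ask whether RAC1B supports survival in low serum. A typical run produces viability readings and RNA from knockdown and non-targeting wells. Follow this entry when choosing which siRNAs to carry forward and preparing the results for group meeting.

Most people first pick the siRNA that lowers RAC1B furthest and assume RAC1 is untouched. However, isoforms lacking the target sequence often move reproducibly, upward with some siRNAs and downward with others, usually less than the target does.

1. Test four siRNAs individually where the exon allows, since pooling hides their differences. Add RAC1 knockdown and an all-isoform pool for comparison.

2. Quantify RAC1B, canonical RAC1 and a common exon in every sample, because one siRNA's behavior does not predict another's.

3. Convert to control-relative levels with 2^(−ΔΔCt). Present RAC1B (T), RAC1 (S) and T/S, since identical target knockdown can conceal different isoform balances.

4. Transfect on three occasions, with an extra independent control, to distinguish recurring shifts from noise. Few genes have been examined this way, and some siRNAs will leave RAC1 unchanged.

5. Retain an siRNA if T is clearly below both 1 and S, even when RAC1 moves. Comparable drops indicate whole-gene knockdown.

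6. Look for a survival defect that holds whichever way RAC1 shifts and differs from RAC1 knockdown. Without that, RAC1 changes or off-target effects remain plausible causes.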